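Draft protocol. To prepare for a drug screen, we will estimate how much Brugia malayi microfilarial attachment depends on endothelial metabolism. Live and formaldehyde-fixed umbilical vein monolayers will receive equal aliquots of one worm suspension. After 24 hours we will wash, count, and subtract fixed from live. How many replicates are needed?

Comments. Variation between worm batches is the usual concern, but both arms share a suspension.

The subtraction, however, assumes that a chemically treated baseline contributes nothing, and whatever it does contribute comes off the answer. Likewise, CLR03, a supposedly inactive drug analogue, can harm serum-free fibroblasts and make real inhibition look weak.

Here fixation can raise attachment tenfold or more, which would turn your estimate negative however many replicates you ran. Laboratories disagree about this, so check it first.

1. Prepare unfixed cells with sodium azide for two hours at 37°C, at the lowest inactivating dose that preserves confluence. Wash five times with warm PBS.
2. Verify inactivity and coverage after washing and at 24 hours.
3. Pilot live, azide-treated and fixed wells, treating fixation as a separate surface modification.
4. Calculate replicates from the variation in log azide-to-live ratios between independent experiments.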